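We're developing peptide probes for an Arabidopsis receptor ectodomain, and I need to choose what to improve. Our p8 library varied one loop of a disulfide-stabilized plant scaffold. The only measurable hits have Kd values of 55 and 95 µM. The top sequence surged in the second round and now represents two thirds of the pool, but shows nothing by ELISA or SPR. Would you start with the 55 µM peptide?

Carry the top sequence forward together with the 55 µM peptide. Among hits this weak, avidity can enrich a binder that both assays miss, and it might mature further. How often that happens is unknown, so check it. Titrate its phage and try competition with your confirmed peptide. Then pan single-position NNK variants, sparing cysteines, with and without receptor, and drop the candidate if recovery and residue preferences match. Otherwise, fix its selected loop and fully randomize the other loops in separate p8 libraries. Switch to p3 only after binding improves, since monovalent display can lose weak parents.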